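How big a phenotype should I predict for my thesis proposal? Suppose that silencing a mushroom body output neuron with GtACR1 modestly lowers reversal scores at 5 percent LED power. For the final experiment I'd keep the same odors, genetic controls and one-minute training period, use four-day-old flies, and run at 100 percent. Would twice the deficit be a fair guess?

That guess extrapolates from a mild intervention to one about twenty times stronger. Living networks needn't respond in proportion, or even keep responding, so an effect at one strength sets no minimum for another.

Your deficit could grow, but it could also disappear. Some output neurons lose their reversal phenotype at the highest light dose, although too few have been examined to give odds, and the mechanism is unresolved. If yours did, you might trust the "stronger" experiment and discard a true finding as a fluke.

I wouldn't promise any increase. Propose 1, 5, 20 and 100 percent in fresh flies, with genetic controls at each, changing only intensity. Record irradiance and walking speed, and test the genotype-by-dose interaction before claiming that doses differ. State in advance that a null at 100 percent won't overrule the lower settings: if the deficit replicates at 5 percent, it supports a contribution under those conditions.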